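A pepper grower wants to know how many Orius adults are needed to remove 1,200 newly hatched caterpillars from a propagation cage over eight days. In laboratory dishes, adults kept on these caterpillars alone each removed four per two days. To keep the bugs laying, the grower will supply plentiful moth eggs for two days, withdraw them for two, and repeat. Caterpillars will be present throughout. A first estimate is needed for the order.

The usual calculation credits each bug with full appetite whenever eggs are absent, giving eight caterpillars each and 150 bugs. However, well-fed bugs largely wait out two-day gaps, apparently on reserves. Multiply the caterpillar-only rate by about 0.3 for periods without eggs and 0.1 for periods with them. Each bug then removes 4 × (2 × 0.3 + 2 × 0.1) = 3.2 caterpillars, implying about 375 bugs. These factors rest on limited laboratory evidence, so count removals on plants over several feeding cycles before ordering.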